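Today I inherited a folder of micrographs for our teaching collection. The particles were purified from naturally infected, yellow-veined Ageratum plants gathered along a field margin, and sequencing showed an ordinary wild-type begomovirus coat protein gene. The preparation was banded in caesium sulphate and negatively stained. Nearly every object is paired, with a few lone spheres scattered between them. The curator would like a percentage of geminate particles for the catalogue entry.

Is there any reason not to take these pairs at face value? I would hesitate if the coat protein had been expressed separately alongside full-length replicating DNA. That arrangement also produces doubles, two neighbouring isometric shells that band normally and can disguise an interface mutant. Each pair then needs a straight, full-width junction to qualify.

This material, though, is wild-type virus from a natural infection, which gives almost entirely true geminates. The ordinary count is appropriate, and I have no need for a separate junction classification or extra expression controls.

I will choose fields from across the grid without regard to how attractive they look, count each intact pair once, and count the lone spheres. Debris, clumps and objects cut off by the image edge will be left out. The percentage is 100 times the number of pairs divided by the sum of pairs and singles.

The curator will get that figure, the total counted and the source of the plants, and the entry can call the particles geminate.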